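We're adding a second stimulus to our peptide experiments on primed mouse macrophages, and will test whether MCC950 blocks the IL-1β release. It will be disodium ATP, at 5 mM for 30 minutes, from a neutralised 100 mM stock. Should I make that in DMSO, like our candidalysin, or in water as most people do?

Acidity is the usual concern with ATP, but you're neutralising the stock.

You are again reading a mechanism from phagocytes given a reconstituted powder, which can mislead if solids remain to be engulfed. Hydrophobic candidalysin can stay as microparticles in water, losing apparent activity and probably activating NLRP3 artificially. Labs disagree about that, so your candidalysin warrants neat DMSO, doses around 1 µM or less, and a particle check.

That problem requires undissolved material, however, and disodium ATP is a highly charged salt that dissolves readily at 100 mM. There is nothing for the cells to swallow. Make it in water, adjust to about pH 7, freeze aliquots and dilute 1:20 into the wells. Interpret inhibition by MCC950 in the ordinary way.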